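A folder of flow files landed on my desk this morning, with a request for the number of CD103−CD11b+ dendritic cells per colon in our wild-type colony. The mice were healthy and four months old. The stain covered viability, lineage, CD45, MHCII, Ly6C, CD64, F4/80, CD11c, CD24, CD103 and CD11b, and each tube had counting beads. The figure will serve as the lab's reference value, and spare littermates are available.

These files cannot give me a clean DC count. The colon holds atypical macrophages that carry MHCII, CD11c, CD24 and CD11b but lack CD64, F4/80, CD88 and CX3CR1, so they sit inside my gate. I expect around 30% of that gate to be CD14+, but part of that share is real DCs. Subtracting 30% or excluding CD14 would therefore overcorrect.

For now, I will label the result "CD64−CD103−CD11b+ mononuclear phagocytes" and explain that it probably overstates recovered DCs. Then I will stain the littermates with both CD14 and CD26 added, sampling the same regions each time.

After the usual gates, I will plot these two markers against each other, guided by staining controls, with CD103+ DCs marking CD14−CD26+ and conventional macrophages marking CD14+CD26−. Both CD26+ populations count as DCs, while CD14+CD26− cells count as macrophages. For each mouse, recovered DCs equal the parent count multiplied by the fraction in the two DC gates.

Only one laboratory's work underlies this split, so I will check that sorted macrophages ingest zymosan readily and the DCs only weakly.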